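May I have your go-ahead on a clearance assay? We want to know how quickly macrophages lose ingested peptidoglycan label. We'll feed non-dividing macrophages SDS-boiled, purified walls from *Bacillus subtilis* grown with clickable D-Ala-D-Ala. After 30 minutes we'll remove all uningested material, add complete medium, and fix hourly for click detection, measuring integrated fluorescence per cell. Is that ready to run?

Dilution by host division would be the first worry, but your macrophages don't divide. More interesting is that you estimate flow from what a compartment holds, which fails when entry and exit overlap unseen. The receptor IL-10RB, for instance, is scarcely seen in the autophagy compartments it reaches, probably because it leaves so soon.

In a wall chase, the trouble requires continuing synthesis. Living *Chlamydia* builds retained probe into new peptidoglycan after washing, holding the signal level despite rapid turnover. Your boiled, purified walls have no working enzymes or precursor pool, and macrophages make no peptidoglycan. Nothing can replace the label that leaves, so a synthesis inhibitor would have nothing to block.

Go ahead as written. Take time zero straight after removing uningested material, subtract the background from cells fed unlabelled walls, and fit the decline to obtain the rate of label clearance.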